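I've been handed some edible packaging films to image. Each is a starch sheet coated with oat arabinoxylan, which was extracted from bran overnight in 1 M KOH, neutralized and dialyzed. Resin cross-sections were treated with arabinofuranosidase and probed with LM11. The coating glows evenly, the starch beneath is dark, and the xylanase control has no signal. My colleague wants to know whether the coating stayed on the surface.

Ordinarily I would trim off arabinose and read the labeling directly, although that can miss xylan carrying other substituents. In differentiated oat endosperm, the layers under the aleurone stay blank after the enzyme and need urea swelling and NaOH, probably because their xylan is acetylated.

This polymer, however, spent a night in KOH, which has already hydrolyzed its acetyl esters. More alkali would only risk damaging the film. I'll keep the existing preparation, measure the depth of labeling across several sections, and report that detectable xylan is confined to the coating.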